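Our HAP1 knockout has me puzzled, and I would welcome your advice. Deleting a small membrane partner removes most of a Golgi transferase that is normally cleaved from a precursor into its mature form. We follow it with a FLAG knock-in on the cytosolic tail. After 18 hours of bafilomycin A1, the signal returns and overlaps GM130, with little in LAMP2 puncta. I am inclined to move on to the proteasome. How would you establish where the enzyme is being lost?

A protein rescued by prolonged bafilomycin accumulates wherever the drug stalls it, which can be well short of its normal site of destruction. The Golgi uses the same proton pump as lysosomes, and inhibiting it appears to hinder exit. Your GM130 overlap therefore leaves lysosomal degradation entirely possible.

Start with a FLAG blot of untreated cells. Retain everything below about 25 kDa and expose generously, because luminal digestion can leave tagged membrane stubs that microscopy overlooks.

The decisive work is to examine lysosomes with bafilomycin left out. Load duplicate wild-type and knockout cultures with dextran-coated magnetite for 24 hours, then chase for another 24. During the chase, add E64d, leupeptin and pepstatin A to one culture of each genotype. Prepare detergent-free homogenates, spin out the nuclei, and recover lysosomes on a magnetic column. Make sure Golgi and ER markers are depleted.

Quantify precursor, mature enzyme and stubs against LAMP2. Even wild-type cells may keep around a tenth of a mature enzyme in lysosomes, so look for a knockout increase accompanied by fragments. Do not stop if the untreated knockout lane is weaker. Rapid digestion can cause that, and a rise with protease inhibitors would expose the hidden delivery.

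Image the untreated and inhibitor-treated cultures for FLAG and LAMP2 too, using transferase-null cells to identify spurious Golgi dots. For your existing pictures, report Golgi intensity over total cell intensity and, separately, lysosomal intensity over total. See whether bafilomycin diminishes the stubs, remembering that blocked arrival and blocked digestion both would, so the pictures must guide your reading.

Finally, inhibit the protease that matures your enzyme and redo the isolation. Precursor reaching lysosomes would indicate that cleavage is unnecessary for delivery.

The evidence for stalled exit comes from localization, and cell lines differ in their responses to both treatments. If you find neither fragments nor an inhibitor response, treat the destination as unresolved.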